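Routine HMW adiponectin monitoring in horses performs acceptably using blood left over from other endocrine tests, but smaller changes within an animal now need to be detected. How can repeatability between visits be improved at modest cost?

The best value change is to replace leftovers with one dedicated tube, drawn under the same conditions at every visit, and then assay each horse's visits together. Spare blood may be fasted, fed or taken after sugar, insulin or TRH, and its handling varies, all of which matters more when the changes are small. An in-feed glucose test can itself raise HMW adiponectin within two hours, mimicking an improvement or hiding a decline. The rise varies too much between horses for a correction factor, so check when earlier samples were drawn and leave post-glucose values out of the trend. Whether syrup tests do the same is unknown.

Take the tube before any challenge, at the same morning hour and after the same overnight feeding routine, with no hay or concentrates for at least three hours and no hard exercise for 24 hours. Keep to one sample type validated for the kit. Spin within an hour at about 1,500 g for 10 minutes, freeze three 250 µL aliquots at -80°C and thaw each only once. If an extra tube is impractical, accept only baseline leftovers, aliquoted at first separation. Record weight, diet, medication and illness, and compare like seasons where possible.

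Run the visits in duplicate on one plate at the same dilution, aiming for the middle of the curve. Pipette at least 10 µL when diluting, and time any digestion step closely. If results are needed immediately, rerun a saved aliquot from the previous visit beside the new one. Buying one kit lot and including low and high equine pools on every plate will limit drift and reveal what remains.

To find out what change you can detect, sample six to eight stable horses weekly for three weeks. A difference needs to exceed about 2.8 times the total within-horse CV, including assay error, so a CV of 10% means roughly 28%.

That exercise also shows where to spend further effort. Poor duplicates point to pipetting or washing, shifting pools to plate variation, and scatter in the horses alone to biology or collection. In the last case, average two samples taken a few days apart, which can lower the detectable change by up to about 30%. Pooling equal volumes gives much of that benefit without extra wells.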